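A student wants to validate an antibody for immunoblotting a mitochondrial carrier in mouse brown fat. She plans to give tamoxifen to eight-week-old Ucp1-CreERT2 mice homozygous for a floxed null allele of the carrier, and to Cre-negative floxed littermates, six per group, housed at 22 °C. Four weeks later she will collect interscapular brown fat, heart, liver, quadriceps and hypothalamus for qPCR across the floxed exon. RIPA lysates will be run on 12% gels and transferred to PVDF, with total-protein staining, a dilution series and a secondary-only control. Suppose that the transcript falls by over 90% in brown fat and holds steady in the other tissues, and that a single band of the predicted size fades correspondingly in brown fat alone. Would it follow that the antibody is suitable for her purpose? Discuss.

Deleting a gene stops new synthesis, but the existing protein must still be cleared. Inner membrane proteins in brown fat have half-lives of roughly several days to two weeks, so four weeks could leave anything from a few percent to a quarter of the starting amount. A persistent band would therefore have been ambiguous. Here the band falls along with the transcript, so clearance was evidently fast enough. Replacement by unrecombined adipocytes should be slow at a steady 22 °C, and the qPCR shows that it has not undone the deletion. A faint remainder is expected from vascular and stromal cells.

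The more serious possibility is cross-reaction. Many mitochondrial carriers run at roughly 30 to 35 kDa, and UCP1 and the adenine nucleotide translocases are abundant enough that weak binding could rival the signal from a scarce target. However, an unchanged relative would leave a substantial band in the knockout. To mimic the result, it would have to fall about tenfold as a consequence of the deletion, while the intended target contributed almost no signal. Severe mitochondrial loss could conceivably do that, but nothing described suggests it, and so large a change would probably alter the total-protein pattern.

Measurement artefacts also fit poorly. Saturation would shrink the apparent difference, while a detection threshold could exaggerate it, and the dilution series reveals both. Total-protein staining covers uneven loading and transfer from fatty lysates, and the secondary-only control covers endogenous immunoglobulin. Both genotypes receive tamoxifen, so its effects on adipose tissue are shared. Could the driver also delete the gene somewhere she has not looked? It could. Steady transcript in four other tissues says nothing about unsampled structures, and a bulk measurement would hide loss from a small group of cells. That becomes a real problem when a whole-body phenotype is attributed to brown fat, because the overlooked site might be responsible.

Her stated purpose, however, is to validate an antibody for blotting brown fat. She needs tissue in which the carrier's transcript is largely gone, and she measures that directly in the same tissue that she blots. Deletion elsewhere would not change which protein the antibody binds in those lysates.

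She should go ahead as planned. If the single band of the predicted size fades along with a transcript loss of over 90%, she can conclude with good confidence that the antibody is suitable for immunoblotting this carrier in mouse brown fat under these conditions.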